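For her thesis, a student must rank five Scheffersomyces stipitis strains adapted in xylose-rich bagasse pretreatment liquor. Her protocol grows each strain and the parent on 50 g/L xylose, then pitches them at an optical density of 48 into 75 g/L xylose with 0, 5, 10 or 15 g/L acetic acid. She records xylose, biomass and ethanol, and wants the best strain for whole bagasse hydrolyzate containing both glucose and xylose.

Her cells enter the assay already induced for xylose, although in whole hydrolyzate they will use glucose first.

**1. What could her ranking miss?**

It could miss a strain that has become better at switching sugars under acid stress. Such a strain may trail the parent after xylose growth yet lead after glucose growth, even if it was adapted in xylose-rich liquor. Support for this reversal is slim, so she should test for it.

**2. How should she test?**

She should add otherwise identical precultures on 50 g/L glucose, harvest both sets at matched stages with sugar left, wash without sugar and pitch promptly. Uptake, q, is the xylose concentration lost divided by the product of time and mean biomass concentration. The common interval must begin at pitching to capture lag and end before any culture finishes.

**3. Which strain should advance if the two rankings differ?**

She should favor the leader among glucose-grown cells, then verify it in bagasse hydrolyzate. The xylose-grown set remains useful because it exposes gains in induced capacity, and q(glucose-grown)/q(xylose-grown) shows how much rate each strain keeps through the switch.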